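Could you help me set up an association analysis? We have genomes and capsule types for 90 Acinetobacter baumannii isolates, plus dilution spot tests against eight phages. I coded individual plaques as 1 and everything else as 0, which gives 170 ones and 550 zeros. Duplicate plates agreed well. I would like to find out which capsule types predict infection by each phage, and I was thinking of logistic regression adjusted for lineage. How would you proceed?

I would check the 550 zeros before fitting anything. They mean "no plaques", yet A. baumannii strains with blank or merely cleared lawns can produce phage in broth. Duplicate plates share that blind spot. If missed hosts cluster in particular capsule types, your model will confuse plaque visibility with infection. Growth curves won't repair the labels, as replication need not depress growth.

1. Keep the 170 positives and recode the zeros as unknown.
2. Assign each phage an indicator strain that gives countable plaques. Everything depends on this readout. If none does, try capsule-deficient mutants, and leave that phage's labels unknown until one works.
3. For each unknown pair, start three 6 ml LB cultures from a 1:100 dilution of an overnight, with phage near 10^4 PFU/ml. Work in batches spread across capsule types.
4. Give every batch a known host, phage in sterile broth for carryover, and uninfected isolates to catch prophages or inhibitors acting on the indicator.
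5. Shake at 37°C for three days with daily 1:100 transfers. Collect filtrates before each transfer and at the end, and count plaques on the indicator.
6. Compare counts with the carryover ceiling, P0/100^k, for starting titre P0 and k transfers. It ends near 1 PFU/ml, beneath the 200 PFU/ml limit of a 5 µl spot. With clean controls, label persistently detectable titres well above carryover "replicates in liquid". Use "no infection detected" where phage vanishes but flourishes on the known host.
7. Rerun delayed or one-replicate amplification from the original lysate, so that mutants don't set your labels.

Then fit your lineage-adjusted model twice, once for plaquing and once for replication shown by either assay, leaving untested pairs missing. There is too little evidence to predict how many labels will change, so estimate that from your first batches. Capsule has not been proven to cause such disagreements, so interpret differences between the models cautiously.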